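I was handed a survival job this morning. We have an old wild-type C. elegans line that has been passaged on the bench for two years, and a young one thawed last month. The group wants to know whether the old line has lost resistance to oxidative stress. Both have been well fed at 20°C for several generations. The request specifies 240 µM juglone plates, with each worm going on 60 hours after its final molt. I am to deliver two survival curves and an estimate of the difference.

Above all, I need to put both lines on the same fresh batch of plates in the same session. Juglone loses potency, so testing them separately could create a difference that has nothing to do with the worms.

Do I need an age series too? I would if the question were how resistance changes as an adult gets older. Resistance can rise before it falls, and on acute juglone it can peak near day 3, with day 1 adults doing worse than day 12 adults. That makes day 1 alone an unsafe baseline and calls for several ages and several stressors. Labs disagree about the early rise, so I would check it in a pilot for that kind of job.

Here, though, every worm is tested 60 hours after its final molt. "Old" and "young" describe the stocks. The animals are the same adult age, and no age is serving as a baseline for another. The ordinary two-group comparison is right, so I will go ahead.

1. I will synchronize both lines and note when each molts, so that I can keep to the requested timing.
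2. Both will receive 25 µM FUdR from adulthood to prevent deaths from internal hatching.
3. I will prepare at least three independent biological replicates of twenty worms per line and have the plates coded.
4. Within each replicate, I will start both lines together and score response to touch hourly. Worms that go missing will be censored when last seen alive.
5. I will draw Kaplan–Meier curves, run a log-rank test stratified by replicate, and report the difference in median survival with its uncertainty.

If the bench line consistently dies sooner, I will report that it is less resistant to juglone at the age tested. Two groups are enough to answer this request.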